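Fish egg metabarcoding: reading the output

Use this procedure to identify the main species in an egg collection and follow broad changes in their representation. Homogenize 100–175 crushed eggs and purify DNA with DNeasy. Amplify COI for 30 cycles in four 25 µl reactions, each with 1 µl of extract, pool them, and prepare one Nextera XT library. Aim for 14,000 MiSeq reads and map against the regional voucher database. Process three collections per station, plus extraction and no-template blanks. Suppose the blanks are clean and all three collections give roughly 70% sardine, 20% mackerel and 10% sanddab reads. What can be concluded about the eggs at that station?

I first want to know what a read represents. COI barcoding was developed to name individual specimens, where template quantity hardly matters. Using it to count a mixture assumes that each individual supplies similar amounts of equally amplifiable DNA. Eggs suit that better than mixed larvae or adults, since they span a narrower size range and carry a large maternal stock of mitochondria that buffers differences in embryonic cell number. Still, sanddab eggs are smaller than sardine eggs, and mitochondrial content, developmental stage and primer matching can all shift the yield per egg. Species biases would repeat in all three collections, so agreement cannot exclude them.

How much bias would matter? If sardine yielded twice as many reads per egg as the others, the true composition would be about 54% sardine, 31% mackerel and 15% sanddab. That is quite plausible. Sardine would need a 3.5-fold advantage over mackerel to lose first place, which is possible but more demanding, whereas a twofold bias could erase the gap between mackerel and sanddab. A reasonably stable bias would still let me follow large changes between stations or dates.

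I also wonder whether one aberrant PCR could skew the pool. Each microlitre should contain abundant mitochondrial template, so random sampling of the main species should be slight, and pooling four reactions dampens it further. An accident would hardly produce the same proportions in three collections, so I see no need to sequence reactions separately.

I would conclude that sardine, mackerel and sanddab eggs are present, that sardine consistently dominates the recovered COI, and that it is probably the most abundant egg. The procedure serves its stated purpose. I would report 70:20:10 as read shares, without inferring absolute abundance or the absence of rare species. Actual egg percentages would require calibration with known mixtures or individually barcoded eggs.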